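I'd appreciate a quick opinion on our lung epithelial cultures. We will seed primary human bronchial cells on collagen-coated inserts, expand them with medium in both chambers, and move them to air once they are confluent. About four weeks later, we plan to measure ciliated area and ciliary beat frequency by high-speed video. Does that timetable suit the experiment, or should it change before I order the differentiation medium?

Your timetable is right. Holding inserts under medium beyond confluence is useful for primary fetal alveolar cultures, whose HTII-280+ type II cells accumulate after closure and become more plentiful submerged. Your cells are bronchial, so they have no type II population to build, and continued submersion suppresses the ciliation you want to measure.

Once the sheet is complete, remove the apical medium and supply differentiation medium from below. Feed every two to three days, rinse off mucus as needed, and record your videos at a controlled temperature after about four weeks in air.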